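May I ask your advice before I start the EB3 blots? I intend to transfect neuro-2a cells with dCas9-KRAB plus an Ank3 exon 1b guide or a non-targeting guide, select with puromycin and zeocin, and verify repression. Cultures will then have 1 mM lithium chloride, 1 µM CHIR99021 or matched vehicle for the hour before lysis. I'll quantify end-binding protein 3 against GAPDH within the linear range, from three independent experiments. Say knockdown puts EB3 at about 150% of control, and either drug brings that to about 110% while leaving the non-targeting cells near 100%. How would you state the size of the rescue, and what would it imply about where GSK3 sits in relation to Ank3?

If this conclusion proved wrong despite clean controls, I would look first at the final hour, since repression verified beforehand says nothing about what the drugs then do. Could they simply restore Ank3? They would have to overcome KRAB repression, allow transcription of a gene spanning hundreds of kilobases, rebuild a large protein and then lower EB3. At a few kilobases per minute, transcription alone would use up the hour or more. Neither drug has an obvious way to dislodge the repressor, so I would dismiss this explanation.

That same short hour makes me ask what the EB3 decrease represents. Going from 150 to 110 removes about 27% of the protein, requiring a half-life of roughly two hours even if synthesis stopped completely. Regulated degradation can do that, but GSK3 also influences microtubule-associated proteins within minutes, so EB3 could move into material discarded after mild lysis without GAPDH revealing it. I think a loss that large is unlikely, because EB3 binds microtubules transiently and cold detergent lysis releases most of it. Lysing whole cells directly in SDS removes the ambiguity.

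I would report that EB3 fell from 150% to 110% of control, a 40-percentage-point drop that reverses about 80% of the knockdown-induced increase. Calculate that within each experiment, and support it with the guide-by-drug interaction. Lithium at 1 mM inhibits GSK3 only partly and has other targets, but agreement with the more selective CHIR99021, with little effect in non-targeting cells, points to GSK3. The EB3 increase therefore depends largely on GSK3 activity, supporting a position functionally downstream of Ank3. It does not establish direct regulation or exclude a parallel input that the increase requires; showing greater GSK3 substrate phosphorylation after knockdown would strengthen that ordering.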